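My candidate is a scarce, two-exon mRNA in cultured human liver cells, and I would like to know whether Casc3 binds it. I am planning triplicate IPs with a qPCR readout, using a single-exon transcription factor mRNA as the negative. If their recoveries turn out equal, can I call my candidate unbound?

No, because both could be enriched. Casc3 crosslinks above control levels to human intronless RNAs overall, more plausibly through modest occupancy than through glancing contacts or hidden splicing. Dividing by an equally enriched negative would erase your candidate's signal.

Experience differs among labs, and your particular negative may be fine. Check by measuring both transcripts in a parallel IP with matched irrelevant antibody. Keep the single-exon baseline if both antibodies recover it equally. If the Casc3 antibody recovers more, try judging your candidate against its own control recovery first.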